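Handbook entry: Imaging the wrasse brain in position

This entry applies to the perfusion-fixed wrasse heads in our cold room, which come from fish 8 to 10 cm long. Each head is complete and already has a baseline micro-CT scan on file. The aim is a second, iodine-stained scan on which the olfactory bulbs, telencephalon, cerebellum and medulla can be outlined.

1. Before staining, make a small incision at each corneal margin, sever the lens attachments and ease out both lenses. Iodine-soaked lenses cause beam hardening, which can falsely lower nearby brain values.
2. Retain the eye cups, because pulling on them can disturb the optic nerves and brain.
3. Keep the skull shut, because stain enters through the skin, nostrils, mouth and neck.
4. Stir each head in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), changed daily to replenish the iodine. Allow about four days, checking by scan because penetration varies.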